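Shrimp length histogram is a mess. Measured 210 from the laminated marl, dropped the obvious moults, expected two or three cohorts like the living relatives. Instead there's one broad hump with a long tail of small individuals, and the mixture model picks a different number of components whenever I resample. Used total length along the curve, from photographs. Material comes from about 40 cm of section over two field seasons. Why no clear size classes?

Most likely it's time averaging. Forty centimetres of laminated marl could span centuries or more, and pooling different growth years and seasons of death smears cohorts into one hump. The unstable mixture fit is what you'd expect from that.

Replot by bed, ideally by single surface, starting with the richest. If the horizons weren't recorded, use slabs with several individuals, or collect 100 or so from one plane.

Total length adds blur because abdomens stretch and telescope, so remeasure carapace length, orbit to rear margin, from your photographs. Recheck the small tail for missed moults, since juveniles shed often.

If single surfaces still give one hump, they may have bred for much of the year. Report the median and spread per horizon without forcing cohorts.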